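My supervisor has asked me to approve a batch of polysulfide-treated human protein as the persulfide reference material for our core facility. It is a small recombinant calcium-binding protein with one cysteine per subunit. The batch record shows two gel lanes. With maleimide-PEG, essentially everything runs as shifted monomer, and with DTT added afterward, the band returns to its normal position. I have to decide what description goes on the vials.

These lanes support added sulfur, but I cannot yet write "persulfide." The vials could hold nothing but sulfur-bridged dimer, because labeling can break such bridges and leave the same reversible monomer band. Evidence on how widely this happens is thin, so I will check our batch.

I will run an unlabeled aliquot beside both labeled ones on a non-reducing SDS gel, without boiling, and calculate dimer / (dimer + monomer) from its band intensities. If it is monomeric, I can write "persulfide or longer chain." If substantial dimer appears, I will withhold approval.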